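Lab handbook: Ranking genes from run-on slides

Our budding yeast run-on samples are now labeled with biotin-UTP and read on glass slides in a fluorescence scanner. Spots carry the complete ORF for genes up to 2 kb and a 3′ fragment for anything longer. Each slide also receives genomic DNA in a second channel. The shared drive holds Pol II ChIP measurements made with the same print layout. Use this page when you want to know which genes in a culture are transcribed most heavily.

Sorting by the ratio of the two channels is likely to favor short genes. Genomic DNA accounts for how well a spot hybridizes, but it never undergoes run-on labeling, which is skewed toward 3′ ends. The ratio can therefore decline with length faster than polymerase occupancy does. We treat that extra decline as an artifact.

1. Divide run-on by genomic DNA on each slide, normalize, and average replicates. Do not also divide by length, since the ratio already accounts for probe size.
2. Choose coding-region ChIP data from the same growth conditions. ChIP has no run-on labeling step, so it sets how much length dependence we keep.
3. Take log2 of both assays and z-score them over shared genes, which makes their scales comparable. Record the run-on log2 mean and standard deviation (SD).
4. Separate the genes at 2 kb, because probe position changes there.
5. In each group, fit lowess curves of z against ORF length L for both assays. Use a 20% span, or wider if noisy. These fits matter most, because merely aligning the groups at 2 kb leaves the slope inside each one.
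6. Compute bias(L) = run-on curve − ChIP curve. Using curves protects real differences between individual genes, since ChIP also counts inactive polymerases.
7. Inspect the fold error, 2^(bias × SD). The evidence for this procedure comes from one yeast array platform, so our slides need their own check. Skip correction if the curves agree.
8. Compute (run-on z − bias) × SD + mean to return to log2 units, then back-transform and rank.
9. Confirm that the length trend now follows ChIP with no extra step. As an outside check, compare Spearman correlations with independent Pol II occupancy and H3K36me3 before and after.

The ranking assumes that ChIP's trend is real and elongation speed is uniform. Double-stranded spots also pick up antisense RNA.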